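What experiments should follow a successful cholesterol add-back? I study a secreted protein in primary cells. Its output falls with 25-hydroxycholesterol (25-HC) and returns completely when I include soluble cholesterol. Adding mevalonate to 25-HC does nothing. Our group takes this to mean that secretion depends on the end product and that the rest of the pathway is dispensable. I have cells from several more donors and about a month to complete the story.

Spend the first week finding out whether the pathway is still repressed in your rescued cells. Although textbook feedback says it should be, soluble cholesterol can reverse the effect of 25-HC on SREBP-2 target genes. Even a complete rescue may then amount to removing the inhibitor. The mevalonate result doesn't settle things, since 25-HC also turns down enzymes needed to use mevalonate.

First, split each donor's cells among vehicle, 25-HC, cholesterol and the combination. Measure secretion, and quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in every arm. Work out ΔCt by subtracting the reference Ct from the target Ct, convert it to 2^(−ΔCt), and scale to that donor's vehicle.

Second, let the combination arm determine your claim. Normal secretion with low transcripts suggests a real bypass. Normal secretion with recovered transcripts could reflect delivered cholesterol, renewed synthesis or neutralised 25-HC, and gives no grounds for dismissing intermediates.

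Third, apply a separate block with an atorvastatin titration centred on 5 µM, plus or minus 250 µM mevalonate. If the statin reduces secretion and mevalonate repairs it, you have better evidence that pathway activity is needed.

Fourth, examine the branches. See whether prenyltransferase inhibitors reproduce the statin effect, and try reversing that effect with farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol.

Fifth, quantify cholesterol in the cells before claiming a shortage. An unchanged total still leaves local membrane pools untested.

If the genes do come back, the defensible conclusion is that cholesterol counteracts 25-HC and secretion parallels expression of the biosynthetic pathway. Dependence on flux stays a hypothesis without isotope tracing, and lipid supply may still play a part. The transcript recovery is unexplained and its generality is uncertain, so redo the four arms whenever you change cell type, cholesterol formulation or culture length.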